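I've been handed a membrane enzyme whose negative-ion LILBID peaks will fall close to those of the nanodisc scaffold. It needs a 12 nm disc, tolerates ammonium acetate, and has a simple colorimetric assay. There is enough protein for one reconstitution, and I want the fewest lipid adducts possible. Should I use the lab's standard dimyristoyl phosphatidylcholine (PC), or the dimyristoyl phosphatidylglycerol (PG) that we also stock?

My instinct is to choose whichever has less obvious means of sticking. That judges an association by one functional group, without asking whether the other molecule makes much contact with it. If it doesn't, even potentially strong bonds may add almost nothing. The scaffold mainly touches tails, which perhaps explains why headgroup bonding is such a bad predictor, though that hasn't been tested. Choosing PC for its lack of net charge would commit all my protein to the lipid likely to give broader scaffold peaks.

What's known is that anionic headgroups don't increase retention. With dioleoyl chains, PC, PG and phosphatidylserine all sit around twenty per scaffold. PC stays about there with dimyristoyl chains, but PG falls by nearly half. I couldn't have deduced that. Smaller discs help too, but my enzyme rules them out.

I'll choose dimyristoyl PG, first checking the narrowing on empty discs at a fixed disrupting energy, which costs no enzyme. After reconstitution I'll check size exclusion and assay activity, because changing the headgroup can alter both function and oligomeric state.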